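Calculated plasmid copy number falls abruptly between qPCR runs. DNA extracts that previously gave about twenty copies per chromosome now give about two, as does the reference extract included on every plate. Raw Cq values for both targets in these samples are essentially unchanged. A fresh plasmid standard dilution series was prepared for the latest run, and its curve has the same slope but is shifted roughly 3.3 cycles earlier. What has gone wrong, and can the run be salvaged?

The new plasmid standard is almost certainly about ten times more concentrated than its assigned values. A 3.3-cycle shift is tenfold at near 100% efficiency, so unchanged sample Cqs now read tenfold low. The run should be salvageable.

1. Check the plate setup and calculations for standard values entered one step out, a unit error or a wrong stock concentration.
2. Check for a skipped 1:10 dilution at the start of the series, which would shift every point while preserving the slope.
3. If the records show nothing, requantify the stock by fluorometry and run an independent fresh series beside the suspect one, the old one if available, and the reference extract. If you changed stocks or switched from supercoiled to linearised plasmid, the old curve could be the inaccurate one, since supercoiled standards can amplify late.

Once you find the error, correct the standard values and recalculate. Otherwise, normalise each sample's plasmid-to-chromosome ratio to the reference extract on the same plate, using its established value of about twenty. That is sound for comparisons because the slope and raw Cqs held, though absolute numbers still depend on verifying the standard. Record the correction with the data.

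For future runs, a single linearised standard carrying both amplicons makes this kind of concentration error cancel out of the ratio.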